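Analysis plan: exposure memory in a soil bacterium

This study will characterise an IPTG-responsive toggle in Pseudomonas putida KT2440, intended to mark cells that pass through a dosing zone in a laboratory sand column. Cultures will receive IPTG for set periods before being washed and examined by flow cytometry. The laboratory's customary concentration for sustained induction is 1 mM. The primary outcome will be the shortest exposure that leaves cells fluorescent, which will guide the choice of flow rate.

The minimum will be estimated separately for each concentration. With the pTAK117 toggle in E. coli PB103, in LB at 31°C, a dose adequate for continuous induction misses brief pulses, and relying on it can inflate the minimum more than twofold. Our host and circuit differ, so we will check whether that applies here.

One culture will be split between 1 and 5 mM IPTG for 30 minutes and one, two and four hours. Samples will be washed twice, regrown without inducer for three hours, and monitored for impaired growth. Controls will comprise uninduced cells, continuously induced cells and a pulsed construct without the feedback repressor. The switched fraction will be calculated from at least 500 cells per condition, using a gate set on uninduced cells.

Earlier switching at 5 mM will trigger a full grid of concentrations and durations, including those expected in the column. Otherwise we will try one still higher dose before retaining 1 mM. Every minimum will be reported with its dose, switched fraction and time since washout, and the flow rate will be based on the minimum at the dose the column will deliver.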